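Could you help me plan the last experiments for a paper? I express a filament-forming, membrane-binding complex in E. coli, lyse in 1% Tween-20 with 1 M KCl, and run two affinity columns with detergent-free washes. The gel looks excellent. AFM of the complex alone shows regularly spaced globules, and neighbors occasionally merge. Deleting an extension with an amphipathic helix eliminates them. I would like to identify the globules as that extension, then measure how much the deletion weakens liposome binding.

First find out whether each preparation contains lipid. Bacterial lipid can apparently survive all those steps, and a protein gel will miss it. Lipid held by the extension would repeat with it and vanish with it, so the deletion cannot identify the globules. Steps 2 and 3 matter most.

1. Image both constructs without added lipid. Record fusion and any spreading into patches about 4–5 nm thick. Compare globule volumes with the extension's expected volume, about 1.2 nm³ per kDa, allowing for tip broadening.

2. Extract every batch and a buffer blank with chloroform and methanol. Look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin by thin-layer chromatography or mass spectrometry. Test for Tween too, because it could also form clusters.

3. Measure phosphorus in the washed organic phase, since bound nucleotide would inflate a total phosphate reading. Establish recovery with a lipid spike and the detection limit with standards. Calculate r = moles of phospholipid / moles of complex, correcting for the blank and recovery. Remember that cardiolipin has two phosphorus atoms.

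4. If you find lipid, wash the immobilized complex with CHAPS before tag cleavage. Remove the detergent, measure r again and confirm that the complex is intact. Both the assays and this cleanup need validating for your protein.

5. Image again. Globules that disappear from intact protein and return with added lipid strongly support a lipid assignment. Fixed, domain-sized globules with sensitive negative assays favor protein.

6. Compare binding only when r is low and similar for both constructs, ideally below the number of binding sites per complex. Check whether stripping changes the apparent affinity. Occupied sites could weaken wild-type binding and hide part of the mutant's defect, although this is untested.

Until you have chemical confirmation, describe the merging, extension-dependent globules as "putative co-purified lipid clusters."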